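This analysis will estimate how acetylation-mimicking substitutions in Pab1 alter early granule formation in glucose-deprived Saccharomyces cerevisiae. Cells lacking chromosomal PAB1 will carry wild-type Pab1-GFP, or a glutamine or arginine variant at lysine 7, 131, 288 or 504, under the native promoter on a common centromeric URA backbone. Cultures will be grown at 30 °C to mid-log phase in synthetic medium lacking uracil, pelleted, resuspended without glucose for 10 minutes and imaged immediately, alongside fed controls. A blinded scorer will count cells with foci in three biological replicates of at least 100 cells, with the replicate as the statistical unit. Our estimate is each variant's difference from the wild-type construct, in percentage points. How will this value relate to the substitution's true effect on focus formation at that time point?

If your estimate turned out wrong despite clean fed controls and a responsive wild type, I would trace it back first to Pab1 dosage. Centromeric plasmids vary in copy number, and condensation depends on concentration, so an overexpressed variant could look normal when fed yet form extra foci when starved. But every construct, including your reference, shares the backbone and promoter, and Pab1 is essential, so cells cannot keep growing without it. To manufacture a difference, copy number would have to shift consistently with the allele, by enough to move many cells across the scoring threshold. That is unlikely for single substitutions that support normal growth, and comparing whole-cell GFP in your existing images would reveal it. If a substitution itself changes protein stability, that is part of its effect.

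The other step I would revisit is the medium change, because glucose carried over in the pellet or delays at the microscope matter at ten minutes. Substantial carryover would show up as a weak wild-type response, however. Smaller variations would have to track genotype to bias the comparison, and with matched handling they should mainly add scatter.

I therefore expect your value to approximate the substitution's true effect on the percentage of cells with foci at ten minutes in this Pab1-GFP system, with no systematic inflation, shrinkage or reversal. Counting error alone gives a standard error of up to roughly four percentage points on each difference, so large effects should be clear, while differences of a few points will remain unresolved.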